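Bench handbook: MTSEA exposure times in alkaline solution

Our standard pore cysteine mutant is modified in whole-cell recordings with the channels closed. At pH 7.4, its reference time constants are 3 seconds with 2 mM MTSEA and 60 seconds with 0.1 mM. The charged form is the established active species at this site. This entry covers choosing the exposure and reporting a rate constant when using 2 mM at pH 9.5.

A modification time constant is inversely proportional to concentration only while reagent supply limits the reaction. At some pore cysteines, millimolar reagent brings it near a floor, apparently set by slow exposure of the site, and dilution then has surprisingly little effect. Here, twentyfold dilution lengthens the time constant twentyfold. The intercept of τ against 1/C is therefore negligible, and the ordinary relation τ = 1/(kC) applies.

1. Prepare the reagent just before use and measure the final pH. MTSEA hydrolyzes in solution, and an error of half a pH unit in this range changes the charged concentration about threefold.
2. Calculate the charged fraction as 1/(1 + 10^(pH − 8.5)), because C refers to the active species. A 2 mM solution supplies about 1.85 mM at pH 7.4 and 0.18 mM at pH 9.5.
3. Scale the time constant proportionally. Tenfold less charged reagent predicts about 30 seconds. This concentration lies within the range covered by the reference values.
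4. Allow 120 to 150 seconds of cumulative exposure, since four to five time constants bring the reaction close to completion. Continue if the current has not leveled off.
5. Interleave reagent sweeps with reagent-free sweeps so that rundown can be corrected. Read inhibition after washout to exclude reversible block, and put cysteine in the pipette to capture MTSEA that crosses the membrane.
6. Fit an exponential to current against cumulative exposure and report k = 1/(τC), along with the pH. No saturation correction is needed.

If the measured time constant differs substantially from the prediction, examine cysteine ionization, hydrolysis and pH-dependent gating, all of which can change an ordinary bimolecular measurement.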